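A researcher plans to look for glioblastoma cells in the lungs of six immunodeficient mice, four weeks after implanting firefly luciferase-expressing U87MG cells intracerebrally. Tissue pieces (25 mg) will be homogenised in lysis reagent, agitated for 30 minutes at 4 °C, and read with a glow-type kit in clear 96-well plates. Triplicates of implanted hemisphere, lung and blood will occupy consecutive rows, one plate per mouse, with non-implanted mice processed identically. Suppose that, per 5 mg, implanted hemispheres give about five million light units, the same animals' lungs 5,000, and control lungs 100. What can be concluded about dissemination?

The lung reading is fifty times the control, but it is only 0.1% of the brain reading, so a very small transfer from brain to lung anywhere in the procedure could explain it.

At dissection and homogenisation, luciferase can travel on instruments. Just 5 micrograms of implanted hemisphere in 5 mg of lung would supply the whole signal, which is plausible if tools are shared. During lysis, incomplete extraction and absorption by haemoglobin would mostly lose signal. Tissue and reagent background could obscure a single cell, but the control lungs put that background near 100 units, far too low to explain 5,000.

The largest problem arises after the light is made. Clear plastic lets photons pass into neighbouring wells, and a glow reaction keeps the brain wells shining while the lung row beside them is read. Crosstalk of one part in a thousand is entirely plausible in clear plates, and it can be considerably greater. The control mice cannot reveal this because their plates contain no bright wells. Triplicates would agree, since each lung well has a bright neighbour, and a lower reading in the more distant blood row could falsely suggest that cells had lodged in the lung.

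These numbers therefore do not establish dissemination, and the likeliest explanation is light leaking from the brain wells. Reread the lung and blood lysates in opaque white plates with no brain samples present, alongside control lung. Also place control lung lysate beside brain lysate in the original layout, where I would expect it to acquire a similar signal. If the isolated lung samples fall to about 100, there is no detectable spread. If signal persists, confirm it by human-specific PCR or histology in lungs collected before the brain with separate instruments.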